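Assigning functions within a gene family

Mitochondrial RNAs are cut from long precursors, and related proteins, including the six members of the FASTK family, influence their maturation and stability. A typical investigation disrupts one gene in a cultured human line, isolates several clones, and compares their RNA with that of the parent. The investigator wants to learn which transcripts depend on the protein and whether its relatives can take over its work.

Measure the target and all its paralogs in your own parental stock before designing or interpreting the knockout. Wild-type cells need not express the whole family. HAP1 can lack detectable FASTKD2, although results differ between laboratories and the frequency is unknown. In such a stock, deleting FASTKD2 removes nothing, while deleting a relative leaves two members missing. Independent clones and rescue share that background and cannot reveal the gap.

Use both RT-PCR and immunoblotting, with an expressing line alongside to distinguish absence from assay failure. For FASTKD2, 143B is suitable. Blot enriched mitochondria as well as whole-cell lysate, and include a mitochondrial loading control.

If the target is absent, change to an expressing line, or introduce the gene and compare it with empty vector. If a paralog is absent, report this and confine claims about compensation to the expressed members. To isolate the effect of losing the target, restore the paralog in both parent and knockout, or repeat the deletion in a line expressing both. A smaller knockout effect after restoration supports compensation. Without such a test, the size of any bias is unknown.

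After editing, blot the family and associated machinery again, looking for increases as well as decreases. Loss of FASTKD5, for example, can lower FASTKD3 and the processing factors MRPP1 and ELAC2, so part of its phenotype may be indirect. Confirm that rescue returns these proteins to parental levels.

Next, compare single and double knockouts for each transcript, measuring precursors and mature RNA, because relatives may cooperate on one message and oppose each other on another. Measure translation before claiming functional loss, since even a scarce mRNA can sustain normal synthesis.

When the whole family is expressed and the remaining members are unchanged by editing, the ordinary single-knockout interpretation applies.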